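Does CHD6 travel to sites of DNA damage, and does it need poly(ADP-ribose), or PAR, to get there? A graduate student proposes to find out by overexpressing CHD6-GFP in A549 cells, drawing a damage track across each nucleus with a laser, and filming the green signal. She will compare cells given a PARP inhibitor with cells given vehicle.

**1. When does CHD6 overexpression undermine an experiment involving PAR, and does it do so here?**

It does so when the experiment depends on peroxide to generate the polymer. Overexpressed CHD6 lowers peroxide-induced PAR in HEK293 and A549 cells, even if the degrading enzyme PARG is inhibited. A negative co-immunoprecipitation then reveals nothing about binding, and capture on biotin-PAR beads is the appropriate replacement. This student is making her damage with a laser. Cells overexpressing CHD6 still produce enough PAR after laser damage to recruit it, so her design is suitable.

**2. How should she carry out the measurement?**

She should plate the cells in glass-bottomed dishes and express CHD6-GFP, with GFP alone in separate dishes. She should pretreat matched dishes with PARP inhibitor or vehicle and keep them at 37 °C on the microscope. After choosing nuclei of similar, moderate brightness, she should record a few baseline frames, irradiate a stripe and image every few seconds for several minutes. Laser power, stripe size and acquisition settings must be the same for all groups.

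For each frame, she should subtract background and divide the mean intensity in the stripe by that of the whole nucleus, which corrects for general bleaching. Dividing this ratio by its value before irradiation gives relative enrichment. She should follow multiple cells per condition and repeat on independent days. Fixing a parallel dish shortly after irradiation and staining for PAR provides the routine confirmation that the inhibitor worked.

**3. How should she interpret the curves?**

She can read them in the ordinary way. Enrichment of CHD6-GFP above GFP alone shows recruitment to the track. Loss of that enrichment with the inhibitor supports dependence on PAR synthesis. Her question concerns movement within living cells, which this measurement addresses directly. She should proceed with the laser experiment as designed.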